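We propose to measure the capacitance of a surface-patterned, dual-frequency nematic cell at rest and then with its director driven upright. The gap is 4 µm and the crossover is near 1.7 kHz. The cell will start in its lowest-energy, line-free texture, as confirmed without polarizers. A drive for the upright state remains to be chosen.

In reviewing this, I considered whether field alignment might disguise an earlier structure without removing it. That requires a trapped structure to begin with. A metastable disclination grid is one: it can partly reappear after low-frequency drive, probably from remnants, and needs a preliminary sweep through crossover to disrupt it.

This cell starts with no network, so there is nothing to erase, and ordinary drive is appropriate. Measure the resting capacitance with a small signal at 500 Hz. Then raise the amplitude at that same frequency, where the anisotropy is positive, until the capacitance approaches a plateau. Record the value and voltage, and switch off.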